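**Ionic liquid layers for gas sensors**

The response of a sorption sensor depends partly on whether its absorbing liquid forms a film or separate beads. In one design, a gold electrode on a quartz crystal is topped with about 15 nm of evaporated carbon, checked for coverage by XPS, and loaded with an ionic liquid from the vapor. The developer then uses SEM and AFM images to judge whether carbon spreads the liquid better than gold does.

That judgment requires evidence that the carbon outlasted the loading. Ionic liquids can dislodge thin evaporated carbon, so beads on an initially perfect coating may finish on gold, probably blurring the difference between the surfaces.

Load coated and uncoated crystals with 25, 50, 100, 150, and 200 monolayers, each about 0.7–0.8 nm thick, and retain unloaded references. Before measuring beads, examine the intervening surface and any pinholes at 20,000–100,000×. Gold grains, receding carbon, or unusually small beads suggest a breach, and AFM steps near 15 nm support it. Renewed gold peaks in XPS also count, though liquid can conceal them.

Compare the crystals at a matching load below the first breach, avoiding coating edges. If all are breached, repeat with less liquid. Consider roughness too, and remember that beads may overlie a wetting layer.

On indium tin oxide, 20 nm of carbon can give way by roughly 100–200 monolayers. That range has mainly qualitative support and may not transfer to gold, so each combination of liquid, electrode, and coating needs its own limit.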